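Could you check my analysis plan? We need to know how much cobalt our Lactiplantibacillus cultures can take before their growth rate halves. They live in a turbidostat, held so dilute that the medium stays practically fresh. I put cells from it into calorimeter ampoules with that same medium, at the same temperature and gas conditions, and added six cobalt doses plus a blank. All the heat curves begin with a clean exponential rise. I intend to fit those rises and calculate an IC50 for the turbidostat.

Your plan is right for this purpose. Early rates can mislead when the question concerns a batch that goes on to deplete its nutrients. Later metabolic phases may then respond differently, and changes in maximal rate and apparent affinity that cancel in fresh medium may stop cancelling. Such work calls for fitting heat flow against cumulative heat, phase by phase.

Your cells, however, stay in practically fresh medium. They never reach those later conditions, and the start of each ampoule run reproduces the state you care about.

Subtract the baseline and discard the thermal settling period. Regress the natural logarithm of heat flow on time over the straight stretch, and take the slope as the growth rate. Shift the window slightly to confirm that the slope holds. Divide each rate by the blank's, fit a dose-response curve, and read off the concentration giving one half. Make sure your doses bracket it, and use independent repeats to estimate its uncertainty. Report it as the IC50 for exponential growth rate in fresh medium.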